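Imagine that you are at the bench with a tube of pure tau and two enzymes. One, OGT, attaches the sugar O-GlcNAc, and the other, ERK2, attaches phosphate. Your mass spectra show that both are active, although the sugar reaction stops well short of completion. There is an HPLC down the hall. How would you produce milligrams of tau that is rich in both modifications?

A reversed-phase C8 peak of glycosylated tau contains sugar-rich and sugar-poor fractions, but that useful difference disappears once the protein is phosphorylated. So do your sorting early. Add the sugar, collect thin slices of the peak, and choose the best by mass. Clean up the rejects and give them another turn with OGT and the column. Then bring in ERK2, which works about equally well on glycosylated tau. Yes, starting with phosphate gives you around forty percent more sugar in the crude reaction, but you are then stuck with whatever that reaction delivers.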